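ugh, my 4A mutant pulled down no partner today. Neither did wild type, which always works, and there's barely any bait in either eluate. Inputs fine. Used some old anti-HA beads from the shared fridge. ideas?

My bet is the beads. Bait is in the inputs but barely in either eluate, so capture or elution failed, and today tells you nothing about the 4A mutant yet.

1. The beads may be dead or too few. Old stock may have been frozen, dried out or reused after acid stripping, and poorly resuspended slurry gives you mostly buffer. Use a fresh or recently proven batch, about 20 µl of well-mixed slurry per sample.
2. They may differ from your usual beads. Check the label, since magnetic beads and agarose need different handling, and a higher-affinity antibody can release bait poorly with HA peptide.
3. Elution may have failed, especially with old peptide or glycine at the wrong pH. Heating in SDS sample buffer for 5 minutes at 95 °C gets around that.

If you kept the beads and unbound fractions, boil the beads and blot both for HA beside the input. Undepleted bait in the unbound fraction with empty beads means failed capture, while bait on the beads means failed elution.

Otherwise, split some wild-type lysate between old and fresh beads for 2 hours at 4 °C, or include that comparison in the full repeat. If there are no fresh beads around, 1 to 2 µg of anti-HA antibody with protein G beads will do.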